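A fly researcher naturally assumes that a "brain-specific" genetic switch acts only in the brain. If triggering it raises sleep and then lowers it, the brain seems to be compensating. Yet the later drop can depend on other cells, probably nerve cord neurons that the switch also reaches.

Mouse geneticists face a similar problem with OX40-Cre, a tool for deleting genes in activated T cells. It works in epidermis as well, so skin disease of epidermal origin can pass for a T cell disorder.

In each case, a selector reaches more cells than its name admits, and the named cells receive all the credit.

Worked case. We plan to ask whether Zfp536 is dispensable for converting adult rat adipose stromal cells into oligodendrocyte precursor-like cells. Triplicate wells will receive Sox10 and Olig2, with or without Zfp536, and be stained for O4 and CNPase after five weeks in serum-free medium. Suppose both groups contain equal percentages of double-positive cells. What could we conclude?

The inference rests on labels developed for neural tissue being equally selective in engineered fat-derived cells. If unsurveyed cells share them, a large total can conceal the loss of the intended population.

The antibodies correspond to the genetic switches, and incompletely converted cells to the cord and epidermis. Sox10 alone induces O4 and proliferation, while CNPase is present before treatment. Equal scores therefore cannot show that Zfp536 is dispensable. Genetic restriction or transplantation can separate the contributions in animals, but these cells share a dish and an origin, so they need a better identifier.

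Stain for myelin-associated glycoprotein (MAG), which is initially absent and appears unusually early here. MBP, MOG and O1 have the same defect as CNPase. Keep the five-week endpoint, since conversion takes at least three to four, and add vector-only and Sox10-only controls. Judge Zfp536 by whether omitting it lowers the percentage of MAG-positive cells with small somata and branched processes.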